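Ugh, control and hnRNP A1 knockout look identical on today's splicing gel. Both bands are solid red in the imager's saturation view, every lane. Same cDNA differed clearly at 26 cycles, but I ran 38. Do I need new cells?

No, your cells are fine, since the same cDNA showed the difference at 26 cycles. At 38, the PCR has almost certainly plateaued, distorting the isoform ratio, and the saturated image hides any remaining difference.

1. If you still have the gel, reimage it with a shorter exposure until no bands show red. The difference may reappear, but don't quantify it.
2. Repeat the PCR at 26 cycles with the same cDNA input and a no-template control. If the bands are faint, load more product.
3. For figures, compare 24, 26 and 28 cycles once to confirm that the ratio is stable. Use unsaturated images, and divide each stained band's intensity by its length before calculating percent inclusion.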